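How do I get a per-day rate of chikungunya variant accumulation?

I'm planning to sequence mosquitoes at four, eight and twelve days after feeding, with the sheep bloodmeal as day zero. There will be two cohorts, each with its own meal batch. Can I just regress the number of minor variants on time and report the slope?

Check day zero first. Some batches of chikungunya in sheep blood give several times as many variant calls as others, largely from low-frequency G>U, and skipping acoustic shearing doesn't prevent it. An inflated starting point could flatten your slope or even reverse it.

Using the reads you'll already have, match depths and plot the frequencies of all twelve substitution types for both meals and the mosquitoes run with them. If G>U sticks out in a meal, don't anchor the regression on it. If it's comparably low throughout, fit with day zero included.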